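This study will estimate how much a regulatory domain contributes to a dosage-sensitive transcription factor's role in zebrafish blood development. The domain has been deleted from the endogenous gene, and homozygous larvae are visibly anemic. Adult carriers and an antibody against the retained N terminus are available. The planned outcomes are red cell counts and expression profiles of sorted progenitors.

Measured protein will determine the primary comparison. Such deletions can double or triple abundance, so even anemic homozygotes may be partly compensated. Because this precedent rests on one factor, we will test it here.

From the outset, we will cross deletion carriers with null carriers, and also breed both homozygotes. Using geometric mean staining intensity in stage-matched progenitors, we will calculate R = (mutant − null)/(wild type − null). The genotype closest to one, deletion/deletion or deletion/null, will be tested against wild type. Both will be phenotyped, with null heterozygotes controlling for reduced dosage.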